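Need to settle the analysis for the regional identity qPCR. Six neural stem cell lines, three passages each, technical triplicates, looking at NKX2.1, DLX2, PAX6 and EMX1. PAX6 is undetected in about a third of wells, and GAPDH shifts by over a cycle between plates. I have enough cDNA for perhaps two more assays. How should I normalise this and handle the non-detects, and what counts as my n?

Spend the remaining cDNA on two more reference genes, such as RPLP0 and TBP, running all 18 samples on one plate per gene. Average the technical triplicates, then calculate ΔCt against the mean Ct of the stable references.

Keep GAPDH only if its shift proves technical. Apply the same threshold across plates, then compare it with the new references. If they move with it, the shift reflects cDNA input and will normalise out. If only GAPDH moves, drop it. A run effect could also affect your targets, so check any samples shared between plates, and be cautious where line and plate coincide.

For PAX6, don't substitute Ct 40 or average only the positive wells, since both bias the result. Scattered failures beside Cts near 35 indicate too little template, whereas a blank beside two strong replicates is a failed well you can exclude. Quantify samples with consistent amplification and plot the rest as below the quantification limit. Non-detects clustered in lines with high NKX2.1 and DLX2 would fit ventral identity, provided a dorsal positive control amplifies.

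Your n is six, assuming six independent donors. Passages are repeated measures, so average them per line or use a mixed model with line as a random effect. Do statistics on ΔCt, show each line's three passages, and keep PAX6 descriptive if many samples are unquantifiable.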